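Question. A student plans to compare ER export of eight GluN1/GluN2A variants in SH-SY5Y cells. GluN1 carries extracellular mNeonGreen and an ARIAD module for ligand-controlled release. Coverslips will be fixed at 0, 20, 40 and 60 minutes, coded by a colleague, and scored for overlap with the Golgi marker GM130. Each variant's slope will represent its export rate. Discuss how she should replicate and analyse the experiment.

Model answer. Observer bias is already addressed by coding the coverslips. The weaker assumption is that one compartment's contents measure the activity of a whole pathway. Contents also depend on residence time and on how material is shared with other compartments. Macrophages illustrate the pattern: a subset displaying little fat transporter when cold can import more fat when warm, possibly because transporter held inside escaped the stain.

Here the Golgi is the visible pool, and receptors beyond it go uncounted. Slopes could lie near zero for normal and defective variants alike, and replication would merely reinforce a false conclusion that the mutations are harmless.

This is a real possibility. In HEK293 cells, GluN1/GluN2A can reach the surface in 60 minutes without detectable Golgi accumulation, whereas GluN1/GluN3A accumulates by 30. Bypass, rapid transit and limited export are all candidate explanations. Since laboratories report differing results and her cells are different, she should first test both wild-type receptors with both readouts.

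If GluN1/GluN2A rises only at the surface, she should replace slopes with surface staining at 60 minutes, sampling at least 50 unpermeabilized cells per condition across independent transfections. She should divide background-subtracted staining by native mNeonGreen, normalize to released wild type, and analyse log-transformed values with variant and ligand as factors.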